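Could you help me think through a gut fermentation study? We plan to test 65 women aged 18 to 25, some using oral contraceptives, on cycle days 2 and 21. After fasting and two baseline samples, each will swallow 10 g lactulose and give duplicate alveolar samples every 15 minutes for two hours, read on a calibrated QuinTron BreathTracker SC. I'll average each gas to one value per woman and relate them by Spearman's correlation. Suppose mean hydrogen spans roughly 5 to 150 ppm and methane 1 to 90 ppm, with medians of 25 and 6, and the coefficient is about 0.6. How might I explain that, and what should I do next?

With ranges that skewed, I would first ask whether a few high producers could be driving the relationship. Spearman's method uses ranks, however, so 150 ppm counts only as the highest of 65 values. Even if three women topped both rankings, removing them would lower 0.6 only to roughly 0.54. Your coefficient reflects a broad trend, with a rough 95% interval of 0.4 to 0.75.

Biologically, bacteria ferment lactulose to hydrogen, which methanogenic archaea use to reduce carbon dioxide to methane. Although that consumes hydrogen, women with more active fermentation or earlier arrival of lactulose in the colon can exhale more of both gases.

I would report a moderately strong positive association, consistent with hydrogen supply supporting methane production, though not proof of that mechanism. Next, plot the paired values and compare baseline-subtracted areas under the curves to see whether the lactulose responses also track together. Then examine cycle day and contraceptive use in a mixed model that keeps each woman's two visits separate.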